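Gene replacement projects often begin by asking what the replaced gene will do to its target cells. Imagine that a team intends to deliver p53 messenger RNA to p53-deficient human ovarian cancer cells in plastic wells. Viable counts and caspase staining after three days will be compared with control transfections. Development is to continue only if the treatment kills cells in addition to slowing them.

A negative result on plastic could end this project prematurely. When p53 is restored in Kras-driven mouse lung tumor lines, growth slows on plastic and in Matrigel, whereas 72-hour apoptosis is detected only in Matrigel. Whether this reflects extra death or better retention of dying cells is an open question.

Findings are mixed across labs, and human cells need their own test. The team should confirm p53 expression in both formats and score apoptosis against matched controls, collecting floating cells too. It should make its development decision only with both measurements in hand.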